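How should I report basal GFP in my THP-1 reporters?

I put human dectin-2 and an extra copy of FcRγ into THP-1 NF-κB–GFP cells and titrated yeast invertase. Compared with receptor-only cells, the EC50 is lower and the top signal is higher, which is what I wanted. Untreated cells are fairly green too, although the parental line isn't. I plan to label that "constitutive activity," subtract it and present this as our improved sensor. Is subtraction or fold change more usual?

Either would treat your untreated wells as ligand-free, which they probably aren't. Your THP-1 cells carry high-mannose glycans, and with extra FcRγ, dectin-2 is likely reporting them. The evidence for this comes from a single engineered line, so test yours.

1. Run parental, receptor-only, adaptor-only and double-expressing cells together. This establishes whether the glow needs dectin-2, though it doesn't prove binding.
2. Split the double expressers into ordinary medium, 25 mM mannose and 25 mM galactose. Mannose occupies the receptor without clustering it, and galactose is the nonbinding control.
3. Keep them there for about 48 hours. This matters, because after a brief preincubation you would still be looking at old GFP.
4. Mock-stimulate for 16 hours with the sugars present, then run flow.
5. Check that mannose leaves an unrelated pathway, such as dectin-1, intact, since it can affect metabolism.

If only mannose lowers the baseline and the unrelated pathway is spared, write "likely self-recognition." You won't know whether the glycans are on the same cell, on neighbors or in serum. Don't call the leftover signal constitutive either, as incomplete competition and lingering GFP could also explain it.

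"Improved" needs its own test. A brighter line with a lower EC50 can tell you less about dose if its distributions overlap more.

6. For each line, record about 100,000 cells across nine or ten doses, from zero to saturation.
7. Bin GFP and compute H(dose) + H(GFP) − H(dose, GFP), where H = −Σp log₂p. The maximum over dose probabilities is the channel capacity.
8. Sparse bins inflate this, so resample at several sizes N, regress capacity on 1/N and report the intercept. Use a bin count where estimates level off and shuffled dose labels give almost zero bits.
9. Explain any difference by comparing the variance of the per-dose means (signal) with the mean of the per-dose variances (noise).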